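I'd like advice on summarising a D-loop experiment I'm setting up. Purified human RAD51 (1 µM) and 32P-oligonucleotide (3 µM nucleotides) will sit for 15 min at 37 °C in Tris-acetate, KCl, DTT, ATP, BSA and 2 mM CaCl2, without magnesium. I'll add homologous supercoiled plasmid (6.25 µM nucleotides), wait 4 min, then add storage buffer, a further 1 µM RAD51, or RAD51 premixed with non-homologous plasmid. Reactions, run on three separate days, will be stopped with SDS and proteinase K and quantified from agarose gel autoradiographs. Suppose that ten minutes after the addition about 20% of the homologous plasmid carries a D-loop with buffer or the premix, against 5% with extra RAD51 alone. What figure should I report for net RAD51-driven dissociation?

Report a net dissociation of about 75% of D-loops relative to the buffer control, calculated as (20 − 5)/20. That is a drop of 15 percentage points in plasmid carrying a D-loop. Calculate it for each day, and give the mean and standard deviation at ten minutes.

The buffer control accounts for spontaneous loss and dilution, while the premix indicates that the extra RAD51 must be free to act. A contaminating nuclease could release D-loops by nicking the plasmid, but that is unlikely here. Most such nucleases work poorly without magnesium, and your buffer control retains a healthy yield despite containing 1 µM of the same preparation throughout.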